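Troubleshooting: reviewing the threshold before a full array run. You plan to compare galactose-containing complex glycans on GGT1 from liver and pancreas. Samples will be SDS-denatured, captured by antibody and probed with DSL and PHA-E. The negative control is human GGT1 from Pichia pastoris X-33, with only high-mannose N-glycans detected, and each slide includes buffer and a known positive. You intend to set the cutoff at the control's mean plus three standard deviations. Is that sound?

Yes, the control suits these two lectins. Trouble with this material arises when the probe is ECL, GSL-1 or EEL. Those nominally galactose-specific lectins can bind the yeast-made GGT1 on sandwich arrays, lifting the cutoff and hiding real positives. That binding differs between labs, so anyone using those probes has to check it in their own assay.

Your probes are DSL and PHA-E. Their ligands also contain galactose, but they do not bind this yeast form of GGT1 on arrays or blots. There is no reason to prepare a glycosidase-treated substitute.

Run the control in replicate wells at the same input as the tissue samples. As on any run, look at the wells you have already included to see that the control sits with the buffer and the known positive binds. Calculate the mean plus three standard deviations separately for DSL and PHA-E, and repeat that look at the controls when a lectin lot changes. Keep the yeast control and go ahead with the liver and pancreas comparison.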